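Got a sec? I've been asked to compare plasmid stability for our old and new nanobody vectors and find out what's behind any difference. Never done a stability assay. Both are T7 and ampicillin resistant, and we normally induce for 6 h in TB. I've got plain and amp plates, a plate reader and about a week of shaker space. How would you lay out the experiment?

I'd run both vectors through your normal expression, with and without IPTG, each with and without ampicillin, and follow the fraction of cells that stay resistant.

On day one, transform both into the same host. On day two, start three colonies of each in LB with 100 µg/mL ampicillin and 0.5% glucose (a weakened amp marker may need 20 µg/mL in broth and plates). On day three, wash the starters to remove beta-lactamase, dilute 1:100 into TB with and without ampicillin, and split at induction, giving 24 flasks.

Sample at 0, 3 and 6 hours, reading OD and saving pellets for a gel. Spot tenfold dilutions on plain and amp plates, and spread duplicates of three dilutions at harvest, since induction can slash viability. Retention is amp counts divided by plain counts, ideally from 30 to 300 colonies. Check that untransformed host fails on amp.

Use the remaining days to passage uninduced cultures 1:1000 daily without antibiotic (ten generations each), plating each time, and to run growth curves with and without IPTG.

Loss only after induction suggests expression burden, so try less IPTG or 25 °C. Uninduced loss with slow growth suggests leaky expression, especially if glucose rescues it. Loss with normal growth points towards copy number or multimers, so compare uncut minipreps from equal cell amounts. If the stabler vector has a weaker amp marker, credit longer selection only if its advantage shrinks without ampicillin. Otherwise, the lower burden of making beta-lactamase is likelier. Send both plasmids for whole-plasmid sequencing on day one, because swapping whichever region differs is how you'll prove the cause.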